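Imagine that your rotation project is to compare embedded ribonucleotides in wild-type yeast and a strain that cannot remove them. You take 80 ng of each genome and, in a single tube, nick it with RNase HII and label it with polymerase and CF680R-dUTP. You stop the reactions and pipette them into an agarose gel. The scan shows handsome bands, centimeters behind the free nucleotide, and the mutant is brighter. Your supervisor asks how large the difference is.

Notice that CF680R-dUTP went from the reaction tube into the well with no purification. Stocks of this dye can contain fluorescent contaminants that move with genomic DNA. All those centimeters of separation tell you nothing about them, and neither does a standard curve. Both bands read too high, so your strains look more alike than they are.

So label again, and this time pass each stopped reaction through a P30 gel-filtration spin column. The DNA comes through, and the small molecules stay behind.

How much background was there? Little has been reported on that, so find out. Make full-dye controls, one without DNA and one without polymerase, and run each before and after the column. Afterward they should be practically dark. Otherwise, purify once more.

Now subtract the no-polymerase intensity from each band, and divide by both the in-gel calibration slope and the band's DNA mass, measured after cleanup. Subtract the value for a matched tube without RNase HII, which accounts for existing nicks. Check linearity with constant-mass mixtures, and give your supervisor a ratio, since each nick can take several dyes.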